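Error bars cover only what was allowed to vary. My reading on membrane fusion makes this concrete. Two sets of artificial vesicles carry different fluorescent probes, and replicates give a consistent signal. Exchange the probes and that signal can change greatly, possibly in part because dyes move without fusion. No amount of replication in one arrangement reveals this.

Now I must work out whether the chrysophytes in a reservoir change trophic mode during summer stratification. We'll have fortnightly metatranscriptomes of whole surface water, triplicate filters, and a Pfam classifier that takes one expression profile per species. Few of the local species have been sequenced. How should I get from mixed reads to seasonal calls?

I'll have to sort transcripts by resemblance to a database, and that choice is my labelling arrangement: all three filters inherit it. Missing reference genes would probably read as unexpressed, inventing or hiding a summer change. In coastal dinoflagellates, the binning database can decide whether a switch appears. For chrysophytes that's only a suspicion, which I can test.

I'll check species coverage in EukProt and PhyloDB, add any local transcriptomes, and note shared sources, which make agreement less informative. I'll bin against each separately with identical settings and classify only profiles meeting the model's completeness rule. Then I'll check the calls against each bin's photosynthesis, carbon fixation and digestion pathways. A credible shift should appear with both databases and fit those pathways. One that appears with only one I'll record as unresolved.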